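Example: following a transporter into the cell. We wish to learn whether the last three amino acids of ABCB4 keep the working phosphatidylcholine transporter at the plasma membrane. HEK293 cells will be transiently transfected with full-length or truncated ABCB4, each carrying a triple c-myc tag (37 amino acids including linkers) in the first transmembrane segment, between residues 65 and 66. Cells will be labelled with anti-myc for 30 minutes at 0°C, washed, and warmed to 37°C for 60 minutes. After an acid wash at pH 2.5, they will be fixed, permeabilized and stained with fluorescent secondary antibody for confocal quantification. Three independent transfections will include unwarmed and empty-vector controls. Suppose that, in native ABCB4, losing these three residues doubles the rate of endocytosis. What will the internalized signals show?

Both constructs will most likely give little internalized signal above the empty-vector control, and the true twofold difference will be missed.

The reason is the position of the tag. An insertion in an extracellular loop can be tolerated, but this one lies within the first transmembrane segment. A membrane-spanning helix is only about 20 residues long, and adding 37 largely polar, heavily charged residues will very probably disrupt its insertion and the folding of ABCB4. Most of the protein should be retained in the endoplasmic reticulum and degraded. Antibody applied to intact cells at 0°C will then have almost nothing to bind or carry inside on warming. Sharing the tag does not rescue the comparison, because both constructs lose the surface pool being measured. Any molecules that did reach the surface would be unlikely to represent working transporter.

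We should move the tag into the first extracellular loop, confirm surface labelling and phosphatidylcholine export, and then measure uptake relative to each construct's starting surface signal, including times earlier than 60 minutes.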